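When a little input gives a full response, very different inputs look alike.

Honeybees trained on an odour blend can extend their tongues equally often to well and poorly learnt components. At training strength, even a weak memory probably triggers the response. Diluting the odours reveals the difference.

Sea urchin embryos need β-catenin to activate skeleton genes, yet about twenty minutes of production after fertilization is enough. Block production after that, and the genes still switch on. In both cases, a diminished input does the job.

**Exercise**

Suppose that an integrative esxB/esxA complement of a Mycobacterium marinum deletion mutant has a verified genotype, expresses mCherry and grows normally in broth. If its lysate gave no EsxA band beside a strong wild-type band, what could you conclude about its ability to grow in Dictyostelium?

**Solution**

An input is being used to predict an outcome, which may stay high long after the input has dwindled. Scarce EsxA is the weak memory or brief burst, and growth is the response. Predicting mutant-like growth could miss nearly the entire rescue.

You can conclude little, because a complement without detectable EsxA can grow about as well as wild type. Growth probably needs less protein than the blot does, although the minimum is unknown. Keep the clone, and follow its fluorescence in amoebae beside wild type and mutant for about 72 hours at 25°C. Accept it if, across at least three independent experiments, it exceeds the mutant and approaches wild type.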